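Virologists test whether an inhibitor prevents attachment by letting cytomegalovirus bind chilled cells. Binding can look untouched although fewer particles stay on warm cells, possibly because chilling reveals only the first, weak contact and misses the firmer grip.

Developmental biologists use Wnt expression to anticipate extra heads in wounded Hydra. One strain expresses the genes yet makes no extra heads, possibly owing to stronger inhibition. Each readout confirms a prerequisite and leaves the rest untested.

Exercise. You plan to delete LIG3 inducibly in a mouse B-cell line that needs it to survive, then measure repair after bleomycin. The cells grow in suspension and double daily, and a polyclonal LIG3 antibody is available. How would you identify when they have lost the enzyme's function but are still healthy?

Solution. Protein presence, like viral contact or Wnt expression, is only a prerequisite. Relying on it could overstate function and delay the experiment until the cells are dying.

In chicken DT40 cells, ligation can collapse two to three days after deletion while the band persists. This is unexplained and inconsistent between laboratories, so in mouse cells it is a suspicion to test.

Measure activity, band and apoptosis daily. Try 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended plasmid for an hour at 25°C. In DT40 this mainly reports LIG3, although LIG1 and LIG4 support cellular repair. Verify that specificity with ligase-deficient mouse extracts, then treat after activity bottoms out and before apoptosis rises, regardless of the band.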